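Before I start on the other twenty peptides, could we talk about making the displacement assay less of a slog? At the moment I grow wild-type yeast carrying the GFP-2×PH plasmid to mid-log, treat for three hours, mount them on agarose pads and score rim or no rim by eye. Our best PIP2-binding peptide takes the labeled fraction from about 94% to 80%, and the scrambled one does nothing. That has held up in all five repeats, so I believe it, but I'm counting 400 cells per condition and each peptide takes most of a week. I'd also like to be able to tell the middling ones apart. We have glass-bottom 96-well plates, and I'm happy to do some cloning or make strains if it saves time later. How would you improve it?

I'd lower PIP2 partway and measure rim intensity automatically in your 96-well plates. At normal PIP2 levels, the tandem PH binds so avidly that it probably hides partial displacement, and yes/no scoring discards the differences you need for ranking.

1. Add galactose-inducible myristoylated p110α, which converts PIP2 to PIP3 (the CAAX version depletes too much). Grow in raffinose and induce with 2% galactose for five hours, adjusting until labeling is intermediate. The gain may vary by binder, so check that your best peptide gives a larger drop than in a kinase-dead control, and that scrambled stays inactive.
2. Integrate one sensor copy under a moderate promoter such as ADH1, which removes plasmid copy variation. If the drop stays small, make a single-PH version, using PLCδ1 PH if that isn't already your domain. If the rim is too faint, try the tandem at low expression.
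3. Add a red membrane marker such as Pma1-mCherry, so you can find the rim after GFP leaves. Measure mothers, since Pma1 is sparse in young buds.
4. Coat wells with 1 mg/mL concanavalin A for 20 minutes and rinse. Settle 100 µL of cells at OD600 0.1 in low-fluorescence synthetic galactose medium, then wash off loose ones.
5. Compare the old and new strains with your best peptide at 0, 15, 30, 60, 120 and 180 minutes. You may not need three hours.
6. Segment with YeaZ or Cellpose and calculate background-subtracted rim-to-cytosol GFP. Take the median of 100 to 200 cells per well, treating independent cultures as your replicates.
7. Run all twenty at four concentrations in threefold steps. That takes 80 wells, leaving 16 for vehicle, scrambled and best-peptide controls. Repeat on three days with shuffled positions, then run eight-point curves on close contenders. Rank by the concentration giving a fixed drop in ratio if curves don't plateau.

To define full displacement, image the sensor separately in a temperature-sensitive mss4 strain at 37 °C. Include a far-red dead-cell stain with the peptides, since membrane damage can look like a hit, and dilute them in low-binding plastic.

While the strains are being made, set up the plates and analysis with your current one, restricting it to dim cells. That alone should end the counting.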